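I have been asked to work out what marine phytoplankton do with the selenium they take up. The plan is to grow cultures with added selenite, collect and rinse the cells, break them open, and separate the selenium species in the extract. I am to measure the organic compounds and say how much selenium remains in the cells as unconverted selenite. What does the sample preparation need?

Selenite is both something I want to measure and an ingredient of the medium. Repeated saline washes strongly lower it in extracts, and phosphate lowers it further while organic selenium largely holds. My "unconverted" pool would therefore depend on my rinse. What comes off is probably external, though phosphate might also draw selenite from intact cells.

I'll pellet at 5,700 × g for 20 minutes, since GF/C filters leave more selenite. Then I'll wash three times in ice-cold 0.6 M NaCl, 2.38 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5, spinning each time at 3,800 × g for 10 minutes. All spins are at 4 °C.

This is established for stationary *Effrenium voratum* and non-calcifying *Gephyrocapsa huxleyi* at 100 µg Se/L. For anything else, I'll first compare matched triplicate pellets with and without phosphate, and keep it if selenite alone falls.

I'll check the remaining peak by standard addition and call it putative, wash-resistant selenite. Because the question concerns internal selenite, plain-wash values will go beside it.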